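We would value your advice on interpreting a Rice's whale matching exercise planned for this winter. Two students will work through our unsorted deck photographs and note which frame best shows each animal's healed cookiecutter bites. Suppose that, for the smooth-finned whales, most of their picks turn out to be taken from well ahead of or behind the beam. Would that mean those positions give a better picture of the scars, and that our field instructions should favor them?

It would mean those frames deserve a place in your catalog. Depressed bite scars can stand out in oblique views of this species, so retain anything readable, even where a fin-based standard would reject it. It would not show that angle is responsible. Shadow may reveal the relief, but the chosen frames could also be closer, better lit, or show more flank.

To settle the field instructions, use the photographs while they are still unsorted. Find surfacings where the same scar appears both broadside and obliquely, at comparable distance and sharpness. Mix the images into random order and ask two examiners who haven't heard the idea to score how readable each scar is.

Meanwhile, grade focus and contrast apart from fin presentation. Accept an identity only with two examiners concurring and one conspicuous feature, plus multiple body marks for your smooth-finned whales.

If the oblique frames score higher, tell the crew to seek them. If scores are level, leave the instructions alone. If they score lower, favor broadside shots and fill gaps with the oblique ones.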